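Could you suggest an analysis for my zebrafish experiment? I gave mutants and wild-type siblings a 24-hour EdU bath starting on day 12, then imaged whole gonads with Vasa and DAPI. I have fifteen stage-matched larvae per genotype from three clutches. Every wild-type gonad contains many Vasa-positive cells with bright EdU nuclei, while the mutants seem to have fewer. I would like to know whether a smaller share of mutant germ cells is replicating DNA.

Your existing images are suitable for a standard EdU comparison. The concern at this age is that immersion sometimes leaves multiplying germ cells wholly unlabeled, even amid strongly labeled soma. That situation calls for phospho-histone H3 staining. It does not arise in every laboratory, so the check is whether your own wild-type germ cells label. Yours do, which gives you a positive control in the right cell type.

I would proceed as follows:

1. Hide the genotypes and choose one intensity threshold for all stacks.
2. Count each germ cell once, confirming in single optical sections that the signal lies within its nucleus.
3. Calculate 100 × EdU-positive germ cells / total germ cells for each larva.
4. Compare genotypes with larvae as replicates, accounting for clutch, and give the difference with its confidence interval.

A lower value in mutants would support the reading that fewer of their germ cells replicated DNA during the bath. Remember that labeled cells include daughters born during exposure. You have no need to change assays.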